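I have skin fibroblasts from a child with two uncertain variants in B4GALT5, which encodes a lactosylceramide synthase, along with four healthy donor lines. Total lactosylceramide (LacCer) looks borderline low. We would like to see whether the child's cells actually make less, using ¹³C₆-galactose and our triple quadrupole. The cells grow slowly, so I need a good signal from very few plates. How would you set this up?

Protect your signal by staying with ordinary 25 mM glucose DMEM. Lowering or omitting glucose looks like a way to favor the tracer, but either is reported to cost you much of the labeling. No firm size is available for that loss. If you want to check, hold tracer steady for 24 hours at 0, 5 and 25 mM glucose, then inspect both percent labeling and protein-normalized labeled amount.

Put about 100,000 cells into each well of 12-well plates. The next morning, change directly to fresh growth medium with 2.5 mM tracer. Harvest all five lines at 7, 24 and 38 hours, extracting 30–50 µg of protein with internal standards.

Include precursors 6.02 and 12.04 above singly charged LacCer and GM3, adding 18.06 as well for Gb3. Your main labeled LacCer and GM3 peaks should be M+12 and should grow with time, because galactose also supplies their glucose residue.

Total the labeled forms of all three lipids, since LacCer gets used up downstream. If the child's relative incorporation falls below the donors' range, confirm with a one- to two-hour ³H-sphingosine pulse.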